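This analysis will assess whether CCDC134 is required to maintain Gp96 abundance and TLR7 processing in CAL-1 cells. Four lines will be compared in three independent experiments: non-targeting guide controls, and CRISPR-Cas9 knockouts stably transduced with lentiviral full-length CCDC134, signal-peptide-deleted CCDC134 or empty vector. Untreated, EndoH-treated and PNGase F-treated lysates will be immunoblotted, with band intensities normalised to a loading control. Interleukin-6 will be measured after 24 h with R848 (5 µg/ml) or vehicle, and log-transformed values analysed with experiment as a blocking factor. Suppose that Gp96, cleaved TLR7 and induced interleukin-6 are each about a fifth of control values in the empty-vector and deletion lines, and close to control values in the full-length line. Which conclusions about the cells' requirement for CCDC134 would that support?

This result would support the conclusion that CAL-1 cells require CCDC134 to maintain normal Gp96 abundance, TLR7 cleavage and the interleukin-6 response to R848. It would also indicate that rescue depends on the signal peptide, consistent with CCDC134 acting after entry into the endoplasmic reticulum.

The empty-vector knockout shows the effect of losing the protein, a fall of about 80% in all three readouts. Recovery with full-length CCDC134 ties that defect to the targeted gene, since an off-target edit or the transduction itself would not be expected to produce this pattern. The deletion line shows that a construct lacking the targeting sequence cannot substitute, whether through mislocalisation or resulting instability.

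Lentiviral expression may exceed the natural level, but the evidence for requirement comes from comparing knockouts with controls that express endogenous CCDC134. To mislead, excess protein would have to compensate for an unrelated defect and happen to return all three measures to about normal, which is implausible. Overexpression would matter for estimating how much CCDC134 is sufficient, and this analysis makes no such claim.

The remaining fifth will be read as a strong but incomplete dependence. As Gp96 is a chaperone for TLR7, the findings would fit a sequence in which reduced Gp96 limits receptor maturation and hence signalling.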